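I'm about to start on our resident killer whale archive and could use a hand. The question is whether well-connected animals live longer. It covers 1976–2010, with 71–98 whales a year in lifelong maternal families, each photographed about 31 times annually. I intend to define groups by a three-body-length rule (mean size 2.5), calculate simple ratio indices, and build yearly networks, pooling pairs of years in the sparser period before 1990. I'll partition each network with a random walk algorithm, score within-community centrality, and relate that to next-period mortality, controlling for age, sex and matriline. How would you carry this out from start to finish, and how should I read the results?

A random walk algorithm finds sets of animals among which a walker following weighted ties tends to stay. Its boundaries depend mainly on strong, repeated associations. Chance sightings could redraw them if whales were seen only a few times or ties were uniformly weak. Here, about 31 sightings per whale, lifelong families and pooling of the sparse years should make the main divisions stable. An occasional borderline assignment will add a little noise, so I would go ahead as planned.

Use days as sampling periods to avoid counting repeated photographs as independent. Calculate each simple ratio index as the days a pair was together divided by the days either was seen. Partition each weighted network, then calculate within-community strength and closeness, using inverse weights as distances and normalising for community size.

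Make one record per whale per period, pairing centrality with death in the following period. Date deaths by permanent absence from the family, and censor survivors at the end. Fit a Cox model with time-varying centrality, age as the timescale, sex, a sex-by-centrality interaction and a matriline random effect, entering the two-year intervals at their true length. Because network scores are interdependent, compare the coefficients with those from about 10,000 within-community permutations.

Report hazard ratios per standard deviation of centrality, with confidence intervals. A ratio below one that is extreme against the permutations means better-connected whales survive better, although observation alone cannot establish cause. A ratio near one with a narrow interval means position predicts little about survival.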